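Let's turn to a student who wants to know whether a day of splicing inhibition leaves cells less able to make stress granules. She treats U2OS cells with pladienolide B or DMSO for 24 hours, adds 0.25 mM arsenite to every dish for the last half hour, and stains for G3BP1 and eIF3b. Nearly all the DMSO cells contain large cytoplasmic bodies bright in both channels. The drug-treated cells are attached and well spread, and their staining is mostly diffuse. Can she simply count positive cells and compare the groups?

Every dish received arsenite, and that is what makes her comparison sound. You get into trouble with splicing inhibitors when you compare drug and vehicle in resting cells. Those controls have almost no granules, so a loss cannot show up. Worse, a compound such as madrasin makes small G3BP1 puncta without eIF3b, eIF4B or RPS6, and you may report an increase when the capacity for assembly has fallen.

Her controls, however, are full of granules made by a standard stressor, and those granules contain eIF3b. There is plenty of room to see a decrease, and she has no unfamiliar puncta to identify.

So yes, she should count. She applies one threshold to all images, divides positive cells by total cells for each dish, and compares drug with DMSO across independent experiments. If the difference holds, she writes that pladienolide B pretreatment suppresses arsenite-induced stress granules in these cells. Why it does so is a separate question, but the plain reading of her pictures is correct.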